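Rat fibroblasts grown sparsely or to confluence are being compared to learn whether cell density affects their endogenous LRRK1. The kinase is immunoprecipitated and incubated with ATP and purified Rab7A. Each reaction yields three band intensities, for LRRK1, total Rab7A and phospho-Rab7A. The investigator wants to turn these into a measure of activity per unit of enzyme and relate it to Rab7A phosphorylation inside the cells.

Let E be the amount of captured kinase, a its activity per molecule before lysis, and f the fraction of that activity surviving isolation. At a fixed time, with little substrate consumed, phospho-Rab7A / total Rab7A is proportional to E × a × f. The LRRK1 band measures E, which gives:

(phospho-Rab7A / total Rab7A) / LRRK1 signal ∝ a × f

Normalizing therefore removes differences in recovery but leaves f untouched. With 1% Triton X-100, E is normal while f is small, and an active kinase looks weak.

It follows that f must be protected at the bench. Extract with 0.3% CHAPS or 1% digitonin and use no Triton when washing, which brings specific activity closer to that of recombinant LRRK1. The supporting evidence is slight and comes from overexpressing human cells, so test each detergent on matched fibroblasts beside a recombinant reference.

Cellular phospho-Rab7A forms before lysis, so its signal depends on Rab7A extraction and contains no f. The milder detergents roughly halve that extraction. Triton therefore suits direct blots, and raw bands cannot be compared across detergents.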